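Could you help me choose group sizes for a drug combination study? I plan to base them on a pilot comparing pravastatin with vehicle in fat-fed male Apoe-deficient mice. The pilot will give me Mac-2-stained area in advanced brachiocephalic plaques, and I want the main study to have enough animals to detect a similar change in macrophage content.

Settle the endpoint first. Mac-2 misses most CD68-positive cells in these advanced plaques, and fewer after pravastatin, so your pilot effect could shrink, vanish or reverse.

Co-stain three to five sections per mouse for CD68 and Mac-2, including a nuclear stain and matched IgG controls. Count across whole plaques. For each arm, report CD68 content and, separately, the fraction of CD68-positive cells carrying Mac-2.

Smooth muscle cells can acquire CD68, so it is no guaranteed macrophage total. Name your endpoint CD68 content, and calculate group sizes from its difference and variability.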